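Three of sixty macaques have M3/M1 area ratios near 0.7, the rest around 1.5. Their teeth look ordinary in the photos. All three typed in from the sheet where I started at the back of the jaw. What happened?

Almost certainly M1 and M3 were swapped: you recorded that sheet from back to front, and it was typed in as front to back. The reciprocal of 1.5 is 0.67, just about what you're seeing, and a third molar that small would be obvious in the photos.

To confirm, compare the three entries with the original sheet and remeasure M1 and M3 on their photographs. If the value entered as M1 matches the rearmost tooth, exchange the M1 and M3 measurements, including lengths and widths, and recalculate. In lower jaws, M3 is easy to recognise by its extra heel, the hypoconulid. M2 stays where it is, but M2/M1 will also need recalculating because its denominator was wrong. If the numbers don't match either way round, check the specimen IDs and use fresh measurements from the photos.

Go through any other animals on that sheet too, in case only some rows or columns were reversed. Keep the original file and note the correction. There's no reason to exclude the three once they're verified.

For next time, print tooth labels on the recording sheet and have the spreadsheet flag any M3/M1 ratio below 1 for a second look.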